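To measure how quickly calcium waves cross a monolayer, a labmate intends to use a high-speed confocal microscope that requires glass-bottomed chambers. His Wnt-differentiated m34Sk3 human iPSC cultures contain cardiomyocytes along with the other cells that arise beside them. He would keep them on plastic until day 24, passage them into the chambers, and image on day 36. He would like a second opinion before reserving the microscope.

The imaging date is fine, but passaging on day 24 would change the very thing he wants to measure. Once these mixed cultures reach day 21, replating yields clustered sheets with sluggish, irregular propagation, conceivably because older cardiomyocytes are poorer at linking up into pathways. The twelve-day wait does not remove the problem. A small confocal field could also conceal it, since a single cluster can flash in unison while the wider sheet conducts badly.

Passaging by day 18 produces branched sheets that conduct evenly, and cultures left on their original plastic stay even too. He should therefore move the cells soon after they begin beating together and let them grow older on the glass. Five minutes of TrypLE at 37°C, followed by plating on Matrigel in RPMI/B27 with 10 µM Y-27632, will serve. A wide-field map at 60 and 100 beats per minute, beside unpassaged wells of equal age, will check continuity and capture.

He should reserve day 36 and fill all the chambers on day 14.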